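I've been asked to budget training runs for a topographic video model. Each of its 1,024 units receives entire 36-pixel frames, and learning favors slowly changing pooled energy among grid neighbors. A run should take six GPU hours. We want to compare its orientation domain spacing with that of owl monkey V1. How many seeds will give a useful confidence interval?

Before counting seeds, I need to know what the spacing is measured across. These units become neighbors because of how they respond, and nothing ties that to where they look. Distances in a layout made that way can be highly repeatable without corresponding to distances in the input. Replication would only narrow the interval around the wrong quantity.

In the monkey, moving across cortex means moving steadily across the scene. On our grid, several differently tuned domains might all watch one corner of the frame. That happens in topographic ICA, where it exaggerates the likeness to V1. Our learning rule differs, so I can only suspect it, but I could spend weeks measuring domains with no visual counterpart.

I'll book a pilot first and build its orientation map in visual space, with each well-fitted unit at its receptive-field center and no smoothing. I'll test whether orientation classes are more clumped than 10,000 matched random point sets, and than orientations shuffled among the same centers. I'll also plant synthetic domains with realistic scatter, to learn whether our unit count and frame size can reveal them. If the model's domains survive there, I'll set the seed count from the variability of their spacing. Otherwise I won't book the spacing runs.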